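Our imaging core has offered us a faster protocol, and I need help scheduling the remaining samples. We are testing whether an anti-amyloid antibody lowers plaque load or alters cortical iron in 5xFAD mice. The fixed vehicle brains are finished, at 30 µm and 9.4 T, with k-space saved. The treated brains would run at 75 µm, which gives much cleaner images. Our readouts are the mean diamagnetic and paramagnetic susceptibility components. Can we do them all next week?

Book the treated brains at 30 µm if possible. Larger voxels push DECOMPOSE-QSM toward lower diamagnetic magnitude (|DCS|) and higher paramagnetic susceptibility (PCS), while hiding small plaques. An inactive antibody could appear to clear amyloid and deposit iron. Cleaner images will not prevent this.

If only 75 µm is affordable, rebuild the vehicle data to match. Denoise the complex data, use echoes at about 3–15 ms, and crop k-space to 45, 60 and 75 µm, preserving the field of view. Then rerun unwrapping, background removal, per-echo inversion and decomposition with kernels of unchanged physical size. Resizing the completed maps skips the stages where bias can enter.

Chart net susceptibility, both components and |DCS|/(|DCS|+PCS) across resolutions in the same cortex, with vessels and artifacts masked. The effect is not widely characterized, so take its size from those curves.

Test treatment at one shared resolution. Measure loading on DCS as plaque volume over cortical volume, remembering that 75 µm favors large plaques, and confirm your conclusions with amyloid and ferritin stains.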